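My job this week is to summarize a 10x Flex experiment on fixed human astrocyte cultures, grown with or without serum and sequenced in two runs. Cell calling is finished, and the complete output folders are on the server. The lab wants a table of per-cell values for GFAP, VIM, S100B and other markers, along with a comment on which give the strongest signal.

I could export the totals, but each adds up roughly three probes, and I can't assume they share the work. Gaps beyond a hundredfold are possible even for an abundant marker. A gene running on one probe could look threefold weaker for that reason alone.

So I'll begin with the raw probe matrix, subset to real cells, and pool both media. For every probe I need its mean, counting zeros, over the best mean in its gene. Anything under 0.2 goes, and I won't be alarmed if that is nearly a third of them. I'll view the histogram, try 0.1 and 0.3, and put little trust in ratios for faint genes. Both runs get the same list.

Next I'll average only the surviving probes within each cell and normalize. I should make sure the leading GFAP probe lights up the expected cells, and that no rejected probe picks out a small cluster.

I don't know that this is more accurate, so I'll compare conclusions against the sums and keep those for count models. My comment will say that neither is absolute abundance.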